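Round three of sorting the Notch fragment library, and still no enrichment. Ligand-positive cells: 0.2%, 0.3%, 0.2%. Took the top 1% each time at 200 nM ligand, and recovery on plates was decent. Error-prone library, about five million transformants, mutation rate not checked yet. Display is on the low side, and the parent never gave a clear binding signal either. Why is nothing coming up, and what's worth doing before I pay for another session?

Your 0.2% is probably background, with no detectable binders to enrich. Notch binds ligand weakly, so 200 nM monomer may wash off. Yeast also lacks the O-fucosylation that supports binding, and low display suggests poor folding.

Before sorting again, check that the fragment includes EGF11 and 12 (ideally 8 to 12 for Notch1). Induce at 20°C, then stain parent and round three with tetramerized ligand in HEPES saline containing 1 to 2 mM calcium and no EDTA. Include a no-ligand control, and verify the ligand on Notch-expressing mammalian cells. Sequence ten to twenty unsorted clones too, aiming for one to three substitutions each.

If specific binding appears, restart from the original library using ligand-coated magnetic beads. Otherwise, switch to mammalian display, or display the ligand and select with mammalian-made Notch.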